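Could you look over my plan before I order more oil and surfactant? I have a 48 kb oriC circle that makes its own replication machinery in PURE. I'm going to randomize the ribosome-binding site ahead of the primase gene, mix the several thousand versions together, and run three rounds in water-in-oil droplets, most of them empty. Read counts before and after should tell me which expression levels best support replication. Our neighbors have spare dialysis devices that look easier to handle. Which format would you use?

Use the droplets as you intended. Dialysis is attractive for carrying a single construct through a few transfers. In that setting, a circle of this size starts to accumulate shorter DNA products at around two rounds, and putting 8% dextran on both sides of the membrane allows five rounds without encapsulation.

What decides your case is that thousands of versions share one mixture, and you want each to prosper according to how much primase it makes. In a common volume, primase diffuses to every template. A circle with a useless ribosome-binding site would be copied with its neighbors' enzyme, however clean the DNA remained.

Here is the plan.

1. Save some of the input library for sequencing.
2. Encapsulate at your low loading, so that occupied droplets usually hold one circle.
3. Incubate, break the emulsion, and dilute the recovered DNA into fresh droplets until you have completed three rounds.
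4. Divide each variant's final read fraction by its starting fraction, and rank the sites by that enrichment.

Go ahead and order the oil and surfactant.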